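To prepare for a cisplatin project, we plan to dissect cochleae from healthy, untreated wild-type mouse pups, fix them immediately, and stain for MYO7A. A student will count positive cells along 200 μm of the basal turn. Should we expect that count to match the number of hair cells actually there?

Your count depends on every cell displaying one protein, and that can fail when cells are disturbed. Brain microglia that develop without the actin regulator Arp2/3, for example, include a subset that loses much of its usual identifying marker, for unknown reasons. In cochlear explants, a day in 500 μM cisplatin nearly erases MYO7A from intact hair cells, probably by inhibiting protein synthesis, so that structure must be counted instead.

Such fading needs something to disturb the living cell, and your tissue goes straight from a healthy animal into fixative. Expect the numbers to agree, with one inner row and three outer rows clearly stained. Count the MYO7A-positive cells as planned and report them per 100 μm.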